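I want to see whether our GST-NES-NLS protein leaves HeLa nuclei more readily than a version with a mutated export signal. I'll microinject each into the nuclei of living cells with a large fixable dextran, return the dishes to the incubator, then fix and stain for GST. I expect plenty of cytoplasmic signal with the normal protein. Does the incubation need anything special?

Cytoplasmic GST staining would concern me if I were bathing semi-permeabilized cells in cargo. There it can be background, which 0.01% Triton X-100 in the transport mix reduces. But I'm delivering the protein straight into the nuclei of intact cells. Wherever the dextran confirms a clean nuclear injection, cargo in the cytoplasm has come out of the nucleus, and that is the signal I want. I'll incubate in normal detergent-free medium, fix, permeabilize and stain as usual, and compare the two proteins in those cells.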